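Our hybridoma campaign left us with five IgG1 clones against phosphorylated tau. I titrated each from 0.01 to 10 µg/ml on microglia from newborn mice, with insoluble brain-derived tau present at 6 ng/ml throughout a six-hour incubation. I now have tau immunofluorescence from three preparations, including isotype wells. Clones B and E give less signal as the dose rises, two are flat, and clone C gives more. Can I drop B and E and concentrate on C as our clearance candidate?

The tau visible in a microglial cell is the amount taken in less the amount already digested. Because Fcγ receptor binding speeds digestion, a useful IgG1 may leave only one to two thirds of the control signal. Complexes that miss those receptors can build up to about double. B and E are therefore your provisional leads, and C may simply be stranding tau inside cells.

Reanalyse the images as background-subtracted spot area per viable cell. For each dose and preparation, compute 1 − (clone value/isotype value), and favour consistently high scores.

Then retest B and E with anti-CD16/CD32, started 1.5 hours ahead and titrated to about 3 µg/ml. Receptor-driven clearance predicts a rebound, whereas simple entry blockade or masking does not. Stain with a non-mouse antibody far from the phosphorylated sites. Also titrate chloroquine from an hour ahead, with and without antibody. Recovery implicates lysosomes, although basal degradation is inhibited too.

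This behaviour is documented for few antibodies, and other cells or isotypes can go the opposite way, so finish these checks before discarding any clone.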